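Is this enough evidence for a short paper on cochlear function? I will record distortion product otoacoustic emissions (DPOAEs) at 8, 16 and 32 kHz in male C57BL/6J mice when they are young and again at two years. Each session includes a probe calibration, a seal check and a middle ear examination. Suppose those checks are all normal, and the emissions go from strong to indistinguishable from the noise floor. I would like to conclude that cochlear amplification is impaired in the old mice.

Yes, that would be good evidence. The reading to be wary of is a stable amplitude offered as proof that outer hair cells have survived. Aging mice that keep good hearing while slowly losing those cells from the apex can have nearly youthful emissions despite extensive loss, so that claim needs cell counts.

Your emissions would have disappeared, as they do in aging C57BL/6J males, and your conclusion concerns amplification. A large fall supports that conclusion once probe and middle ear problems have been excluded, which your checks cover. You don't need histology to make it.

Use the same stimulus levels at both ages, and show the amplitudes with the noise floor at each frequency. Where the old response is undetectable, give the fall as a lower bound. Describe the probe and middle ear checks in your methods, and keep the wording about function, since a lost emission does not by itself show that cells died.

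Go ahead and report that emissions were lost under your test conditions and that cochlear amplification was impaired.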